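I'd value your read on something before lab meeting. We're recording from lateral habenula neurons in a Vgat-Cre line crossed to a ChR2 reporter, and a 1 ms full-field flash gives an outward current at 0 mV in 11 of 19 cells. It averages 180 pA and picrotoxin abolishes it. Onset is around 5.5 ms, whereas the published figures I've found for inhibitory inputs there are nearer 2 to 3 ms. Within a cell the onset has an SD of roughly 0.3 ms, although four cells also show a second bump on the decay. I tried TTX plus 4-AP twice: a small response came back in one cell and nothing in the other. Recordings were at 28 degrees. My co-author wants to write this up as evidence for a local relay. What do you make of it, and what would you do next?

My bet is direct input, since 0.3 ms jitter is tight for a relay. Reporter alleles can give later onsets than viruses, probably because weaker expression brings axons to threshold later. With strong flashes that delay can repeat on every sweep, leaving jitter low, so check whether the published figures used a virus. Cooler slices add delay, and the bumps may be second presynaptic spikes. Also, Vgat-driven ChR2 excites inhibitory neurons, which would struggle to recruit an intermediate cell that quickly.

- First, raise the intensity and warm to 32 to 34 degrees. Onset should shorten but may stay late, so compare it with a known direct connection in this cross.
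- Add NBQX and APV. An unchanged response excludes a glutamatergic relay.
- Repeat TTX (1 µM) plus 4-AP (100 µM to 1 mM) in six to eight strong responders, using 5 to 10 ms pulses. Rescue supports direct input, while failure is inconclusive.

I wouldn't claim a local source either, because this cross also labels long-range afferents. That needs a Cre-dependent virus confined to the habenula.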